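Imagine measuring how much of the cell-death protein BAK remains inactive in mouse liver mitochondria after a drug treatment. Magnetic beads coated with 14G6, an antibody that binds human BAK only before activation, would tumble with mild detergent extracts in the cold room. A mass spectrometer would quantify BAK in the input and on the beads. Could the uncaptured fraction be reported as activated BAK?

Let R be the fraction of BAK still resting, and E the efficiency of capturing resting BAK. If only that form binds, the captured fraction is

C = E × R.

Thus 1 − C equals the activated fraction only when E is near one. Poor binding otherwise counts as activation.

In fibroblast membranes, 14G6 binds mouse BAK poorly on ice and efficiently at 30 °C, whereas ice is adequate for human BAK. That need not carry over to bead capture, but if it does, resting mouse BAK would look activated.

To find E, use untreated material, where R is about one and so C ≈ E. Compare capture in the cold and at 30 °C, with equal antibody and time. Because heat can itself activate BAK, also warm untreated mitochondria without antibody and check for cytochrome c release.

With adequate capture, it follows that

activated fraction = 1 − C(treated)/C(untreated),

with both measured at one temperature. Stay cold if both temperatures capture well, and choose another readout if neither does. If warmth clearly improves capture without activating BAK, capture warm.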